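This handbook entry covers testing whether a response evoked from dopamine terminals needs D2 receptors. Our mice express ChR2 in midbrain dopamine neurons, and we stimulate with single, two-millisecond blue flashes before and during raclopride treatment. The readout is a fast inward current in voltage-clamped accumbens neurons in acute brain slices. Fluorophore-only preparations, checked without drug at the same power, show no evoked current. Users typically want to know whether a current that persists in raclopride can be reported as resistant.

Use the ordinary within-cell comparison. Drugged opsin-free controls become essential when a drug could change a behaving animal's reaction to visible light, making nonspecific movement resemble surviving stimulation. These recordings come from slices, which have no eyes, arousal or locomotion, so that cause is absent. The existing light-only check is sufficient.

1. Record a stable baseline with fixed flash power and spacing, so that later changes can be attributed to treatment.
2. Apply raclopride at an established blocking concentration and let the bath equilibrate, because incomplete exposure can resemble resistance.
3. Monitor series resistance and apply the usual exclusion limits, because deteriorating access changes measured amplitude.
4. Interleave vehicle recordings of equal length, because evoked currents can run down.
5. Calculate drug minus baseline amplitude for each cell and compare it with the vehicle change. Give a confidence interval that accounts for cells sharing a mouse, since they are not independent.
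6. If a clear current remains, report that it persists under D2 blockade. Confine the conclusion to that current, because behaviour was not measured.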